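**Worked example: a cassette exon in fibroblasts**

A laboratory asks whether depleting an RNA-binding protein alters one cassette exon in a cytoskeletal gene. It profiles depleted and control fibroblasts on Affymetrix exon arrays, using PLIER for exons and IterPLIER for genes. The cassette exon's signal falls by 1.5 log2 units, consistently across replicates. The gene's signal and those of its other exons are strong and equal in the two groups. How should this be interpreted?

Subtracting IterPLIER gene changes from PLIER exon changes misleads when expression shifts. The gene estimate tends to move further, creating apparent skipping in up-regulated genes and inclusion in down-regulated ones. Such cases call for RMA at both levels.

This gene's expression is unchanged, however, so there is no shift to exaggerate. The usual splicing index applies: SI = ΔE − ΔG = −1.5 − 0 = −1.5. Read this as increased skipping after depletion, test the per-sample exon minus gene values between groups, and confirm the event by RT-PCR.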